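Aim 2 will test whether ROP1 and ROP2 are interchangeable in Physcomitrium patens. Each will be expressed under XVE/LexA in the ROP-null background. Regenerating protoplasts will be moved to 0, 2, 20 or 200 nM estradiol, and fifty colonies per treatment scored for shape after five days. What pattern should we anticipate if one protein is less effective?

Reviewer's comment: This comparison samples two uncharted response curves at distant points. Unequal curves look alike wherever both have levelled off, so a difference can fall wholly outside the samples.

ROP2 rescue can, for unexplained reasons, be nearly complete by 0.9 nM, with twofold changes producing different morphologies. A weaker ROP1 might therefore look identical at all your induced doses, and be declared interchangeable.

Please test both at 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM. Include 1 µM before calling either saturated or inactive, and fill in from 1 nM upward if it adds expression or rescue. Read thresholds from morphology, as RT-qPCR may not separate the low doses. Finally, use the same insertion site and measure each plateau against total wild-type ROP transcript, so that low expression is not mistaken for a weak protein.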